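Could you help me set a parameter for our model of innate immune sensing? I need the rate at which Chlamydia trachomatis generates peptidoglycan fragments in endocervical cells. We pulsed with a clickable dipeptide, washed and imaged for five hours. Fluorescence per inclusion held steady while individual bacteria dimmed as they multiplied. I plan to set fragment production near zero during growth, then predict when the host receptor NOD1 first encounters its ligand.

A near-zero rate could make your predicted exposure far too late. Leftover probe can replenish rapidly degraded wall, even with unlabeled D-Ala-D-Ala competing.

Confirm that 125 µM MP265 prevents labeling, then chase with it alongside vehicle, sampling at 0, 5, 15, 30, 45 and 60 minutes. Wash it out of spare wells, where signal returning without fresh probe reveals a reservoir. Fit blocked fluorescence per inclusion to A·exp(−kt) + C.

Use k times wall mass as a provisional production rate, since arrest may alter degradation and fragments may never reach NOD1.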